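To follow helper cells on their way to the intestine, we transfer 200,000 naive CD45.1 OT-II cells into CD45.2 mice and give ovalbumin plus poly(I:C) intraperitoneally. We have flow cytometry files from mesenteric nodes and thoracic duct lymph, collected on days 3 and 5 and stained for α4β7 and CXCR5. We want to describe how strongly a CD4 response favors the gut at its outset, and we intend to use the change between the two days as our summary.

Write the mean α4β7+ percentage among node donor cells as P(n,t), where n is the number transferred and t is the day. Taking 5,000 cells as the reference, any measurement splits into two terms:

P(n,t) = P(5,000,t) + B(n,t).

B is the contribution of transfer size. Competition for priming suggests that it should be negative, since cells that divide less might acquire less α4β7. In fact, for 50,000–200,000 OT-II cells, B is positive on day 3 and approximately zero on day 5.

Now subtract one day from the other:

P(n,3) − P(n,5) ≈ [P(5,000,3) − P(5,000,5)] + B(n,3).

Our intended summary therefore mixes the response's own time course with the early inflation. One equation cannot determine both unknowns. The same holds in lymph, where even a halving of the positive fraction would not tell us the size of the bias. We must vary n while holding t fixed.

1. Set up recipients of 5,000, 50,000 and 200,000 cells with the same immunization, and harvest each dose on both days. Day 5 alone contains almost no B to find.
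2. Phenotype the mesenteric nodes, because the reference group has too few cells in blood on day 3.
3. Estimate B(n,t) = P(n,t) − P(5,000,t), with confidence intervals across mice. Convergence requires a narrow day 5 interval near zero.
4. Repeat the subtraction for CXCR5+ and CXCR5+α4β7+ cells, expecting no detectable dose term.
5. Weigh terminal blood and divide each subset's donor cells per gram by its donor count in the nodes. Expect similar ratios across doses, which argues against altered exit, although survival and tissue entry also influence them.
6. Keep the smallest n that supplies enough events. If lymph work demands 200,000, retain low-dose node controls and describe the early phenotype as dose-dependent.

This algebra isolates B without explaining it. Its mechanism is unknown and its behavior is established for only one system, so estimate it afresh after changing receptor, antigen dose, adjuvant or route.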